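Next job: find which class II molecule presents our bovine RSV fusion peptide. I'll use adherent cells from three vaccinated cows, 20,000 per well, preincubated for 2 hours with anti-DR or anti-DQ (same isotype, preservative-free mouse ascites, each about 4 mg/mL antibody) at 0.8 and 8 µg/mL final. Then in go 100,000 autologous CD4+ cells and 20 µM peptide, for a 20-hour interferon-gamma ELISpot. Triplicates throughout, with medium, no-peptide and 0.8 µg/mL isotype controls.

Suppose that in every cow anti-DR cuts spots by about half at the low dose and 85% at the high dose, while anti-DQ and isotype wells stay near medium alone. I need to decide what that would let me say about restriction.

CD4+ cells recognise peptide on class II molecules, so an antibody against the presenting molecule should reduce spots in a dose-dependent way, while one against the other class II molecule should leave them largely unchanged. I'll subtract the no-peptide background and express each cow's counts relative to its peptide-stimulated wells without antibody.

Ascites contains other mouse proteins and mediators, so could the fluid itself be suppressing the T cells? From a 4 mg/mL stock, 0.8 µg/mL is a 1:5,000 dilution and 8 µg/mL is 1:500. That is only 0.02% and 0.2% ascites, with no preservative. More decisively, the anti-DQ wells receive the same kind of fluid, with the same isotype, at the same dilutions, and their response is intact. Although the isotype control covers only the low dose, anti-DQ provides the matched comparison at the high dose. Anti-DR also halves the response at a dilution where both comparators do nothing. Nonspecific suppression would need a potent inhibitor peculiar to that one preparation, which is too unlikely to change the interpretation.

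The increase from about 50% to 85% inhibition, repeated in all three cows, is what specific blocking should look like. The remaining 15% need not imply a second presenting molecule, because antibody blockade is often incomplete, particularly with as much as 20 µM peptide. A minor DQ contribution is not strictly excluded, but nothing here points to one. Naming the presenting allele would be a separate job, using DRB3 typing and matched or transfected presenting cells.

I would report that the CD4+ interferon-gamma response to this fusion peptide is predominantly BoLA-DR restricted in all three cows, with no detectable contribution from DQ.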